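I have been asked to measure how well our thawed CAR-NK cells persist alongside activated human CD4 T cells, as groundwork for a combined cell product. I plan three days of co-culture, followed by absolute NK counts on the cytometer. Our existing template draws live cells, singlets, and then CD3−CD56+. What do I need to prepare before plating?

That template assumes NK cells stay CD3-negative. Healthy-donor NK cells don't all do so with activated autologous CD4 T cells: a fraction pick up CD3, and many stain dimly for CD4. Thawed CAR-NK cells are untested, so I'll treat it as possible. Any cells gated away would look like poor persistence.

I need to mark them before mixing. I'll stain with 5 µM CFSE for 10 minutes at room temperature, wash, and include NK-only wells. Then I'll count live, CFSE-positive singlets, allowing for division, with no CD3 or CD4 exclusion.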